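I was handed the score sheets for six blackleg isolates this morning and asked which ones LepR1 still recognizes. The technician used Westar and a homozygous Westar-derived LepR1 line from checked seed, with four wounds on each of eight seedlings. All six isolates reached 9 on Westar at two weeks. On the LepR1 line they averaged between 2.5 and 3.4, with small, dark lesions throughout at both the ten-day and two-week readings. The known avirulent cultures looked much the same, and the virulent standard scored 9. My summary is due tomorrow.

The Westar background makes me pause, because it can weaken LepR1 enough for some avirulent isolates to look virulent. If any of my unknowns had scored high, I would leave it undetermined until I had retested it on a strongly expressing line such as Topas-LepR1.

However, all six scored low. Weak expression pushes scores upward, so it cannot explain these small lesions. Full disease on the matching parent also rules out poor inoculum or general restriction by the host. I will report all six as avirulent on LepR1 without another test.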